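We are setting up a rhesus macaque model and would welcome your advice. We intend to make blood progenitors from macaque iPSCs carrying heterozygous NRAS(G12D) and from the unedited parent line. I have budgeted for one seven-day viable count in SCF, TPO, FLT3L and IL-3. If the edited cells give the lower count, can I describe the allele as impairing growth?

You could say so only for that medium, because cytokines can reverse a RAS mutant's ranking. Among human iPSC-derived blood progenitors, KRAS(G13C) heterozygotes cycle more and die less than isogenic wild type in SCF/FLT3L, but are outnumbered by wild type when given IL-3. Results for that system differ across labs. For your species and allele the question is unsettled, so check it without presuming a direction.

The essential change is to add SCF/FLT3L and SCF/FLT3L/IL-3 arms for both lines. I would first try the human conditions: 4,000 sorted progenitors per well in 48-well plates, with 10 ng/ml IL-3 and 50 ng/ml of each other factor. On day seven, obtain absolute viable numbers with counting beads. Read cycling from EdU and DNA content, and death from Annexin V/7-AAD and sub-G0/G1 events.

Revise the budget to cover two genotypes in three media over at least three differentiations, and describe the allele's effect medium by medium.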